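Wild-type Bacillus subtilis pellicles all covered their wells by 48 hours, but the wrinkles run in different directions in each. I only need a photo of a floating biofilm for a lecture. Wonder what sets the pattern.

The direction is mostly chance, and your pellicles sound perfectly normal. As the cells grow and make matrix, the film expands against the well wall, becomes compressed and buckles. A round well has no preferred direction, so small differences in thickness, where the film first formed and where it grips the wall decide how the folds run. Their spacing depends more on the film's thickness and stiffness, which is why replicates share a texture without sharing a pattern.

Any intact well will do for the lecture, and I'd photograph it today, before the film ages:

1. Carry the plate gently and level, since sloshing can tear or sink the film.
2. Remove the lid and set the plate on matte black paper.
3. Light it from one side at a low angle, with the flash off, so the wrinkles cast shadows.
4. Take one picture from above and another at about 45 degrees. A steadied phone is fine, with the exposure turned down slightly to keep detail in the pale ridges.

If you want students to see that it floats, shoot an edge well from the side so the liquid shows underneath.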